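A hurried reader would score all the gasdermin D near 30 kDa on a blot as this cell-death protein's active form. Infected macrophage-like cells can contain two fragments there, only one matching that form.

Similarly, a gel can overstate how often a reverse transcriptase hops onto an intended second template, because hops between copies of the first yield equally long DNA. In both cases, position is mistaken for identity.

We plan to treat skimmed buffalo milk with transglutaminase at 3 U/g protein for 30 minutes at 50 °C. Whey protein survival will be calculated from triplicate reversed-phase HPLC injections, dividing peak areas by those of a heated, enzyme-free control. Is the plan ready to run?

Here too, one coordinate identifies a molecule in a reacted mixture, so its neighbours may inflate the count.

- Retention time corresponds to band position.
- Whey monomer corresponds to the active fragment or intended DNA.
- Cross-linked protein may be the extra occupant, concealing whey loss.

In cow's milk, transglutaminase can raise whey peaks while lowering monomer content, probably through co-elution. Buffalo milk may behave likewise, so the plan needs a second separation principle. Add 1 and 2 U/g samples, and run the series on non-reducing 4–20% SDS-PAGE with standards. A peak ratio above one, beyond repeatability, signals interference, while a ratio near one settles nothing. Accept survival only if calibrated monomer bands also hold steady.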